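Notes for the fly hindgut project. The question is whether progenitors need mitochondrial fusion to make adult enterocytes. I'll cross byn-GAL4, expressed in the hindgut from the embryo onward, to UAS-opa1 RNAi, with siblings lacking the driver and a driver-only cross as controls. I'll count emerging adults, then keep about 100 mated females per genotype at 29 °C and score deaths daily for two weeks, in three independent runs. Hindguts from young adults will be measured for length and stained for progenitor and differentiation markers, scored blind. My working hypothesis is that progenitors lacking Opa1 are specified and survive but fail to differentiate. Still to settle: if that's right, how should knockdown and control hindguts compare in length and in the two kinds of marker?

If I follow one progenitor, it starts losing Opa1 in the embryo, waits near the midgut boundary through larval life, then divides and helps replace the larval hindgut during metamorphosis. Its daughters must enlarge and build the mitochondria-rich machinery of transporting enterocytes. On this hypothesis, that is where they stall.

Could early knockdown instead derange embryonic patterning? It would have to misplace or eliminate progenitors while leaving a gut that supports larval growth. That seems unlikely, since byn-GAL4 comes on as hindgut identity is being established, and maternal Opa1 should cushion early depletion. Poor emergence or a missing progenitor zone would warn me, and both are being scored.

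I also wonder whether the cell is still merely stalled when dissected, because a fly with a failing hindgut may deteriorate quickly at 29 °C. Sampling live flies on their first day should keep secondary damage small.

I would therefore expect shorter knockdown hindguts, chiefly from a reduced ileum with small, crowded cells. Progenitor markers should persist, possibly extending further posteriorly or occupying more of the gut, while enterocyte differentiation markers should be weak or absent. Controls should show a narrow anterior progenitor zone followed by large, differentiated cells. Loss of both marker classes would instead suggest failed specification or survival.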